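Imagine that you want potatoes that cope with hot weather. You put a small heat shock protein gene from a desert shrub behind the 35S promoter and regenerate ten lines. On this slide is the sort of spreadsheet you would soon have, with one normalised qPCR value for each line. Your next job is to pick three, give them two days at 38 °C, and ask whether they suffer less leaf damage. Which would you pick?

Numbers like these usually come from leaves clipped in a comfortable growth room. But stress can strip away much of a 35S transcript, and any protection with it. We have little evidence about how widespread that is, so you look.

Sample every line heated and unheated, three independent pools apiece, during those two days. Take transgene Ct minus the average for heat-stable references. That's ΔCt, and you pick the lines where it's lowest in the heat. Report the change too: each cycle gained over the unheated value means half the message is gone.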